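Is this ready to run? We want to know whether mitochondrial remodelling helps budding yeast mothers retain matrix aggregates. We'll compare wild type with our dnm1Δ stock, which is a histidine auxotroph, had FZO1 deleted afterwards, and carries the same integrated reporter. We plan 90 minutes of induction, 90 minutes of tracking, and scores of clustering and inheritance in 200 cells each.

A knockout judged by its end result always makes me ask whether something else could produce that result. In bacteria lacking the termination factor RF1, for instance, ordinary amino acids fill in for phosphoserine, so protein yield conceals failed insertion.

For such masking to happen, the substitute has to be available. In a dnm1Δ single mutant it is: continuing fusion makes nets that concentrate aggregates, and retention can look normal or better. But your stock also lacks Fzo1. Its mitochondria cannot fuse and remain tubular, so those nets don't arise.

Go ahead as written. You already have dnm1Δ fzo1Δ, the appropriate strain for this question. Keep your timings and cell numbers, and read slower clustering together with more inheritance as support for a role of remodelling.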